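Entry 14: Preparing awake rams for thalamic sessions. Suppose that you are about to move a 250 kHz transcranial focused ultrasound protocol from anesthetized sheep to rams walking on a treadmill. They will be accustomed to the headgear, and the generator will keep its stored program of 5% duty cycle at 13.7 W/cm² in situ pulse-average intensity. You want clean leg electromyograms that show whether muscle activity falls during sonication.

Give every ram a ten-second test sonication, and reduce the intensity on successive tests until he shows no head shaking or sudden movement. The stored program disturbs most awake ewes, despite its low duty cycle and despite headgear training. Most ewes settle at around 5 W/cm² in situ, with an occasional one far lower, and their muscle suppression remains measurable at tolerated doses. Those figures come from females, so take them as a first guide and let the tests establish what males accept. Save a separate setting for each ram and record with it.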